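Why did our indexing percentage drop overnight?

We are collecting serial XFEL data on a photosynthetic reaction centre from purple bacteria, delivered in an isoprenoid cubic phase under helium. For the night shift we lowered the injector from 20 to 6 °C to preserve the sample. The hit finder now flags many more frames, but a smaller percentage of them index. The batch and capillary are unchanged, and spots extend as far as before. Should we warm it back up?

Most people judge a run by the percentage of hits indexed, but that figure can fall while useful output rises. Multiply it by the hit fraction for each shift and compare those products first.

A cubic phase can become stiffer on cooling. It leaves the capillary broader, and the pulses no longer chop it off cleanly, so blobs build up. With more material in the beam, you may get around twice the hits. Some contain several crystals and defeat the indexer, but you can still come out well ahead.

To test this, compare average stream widths in video taken with the beam firing. Then put each shift's hit fraction H into −(1 − H)ln(1 − H)/H, the expected share of hits with only one crystal. If indexing tracks that value and rejected images show superimposed lattices, stay cold and try multi-lattice indexing before diluting. If it is far lower, look for false hits or damage.

This explanation rests on limited evidence and requires the lipid to remain cubic. Sharp wide-angle rings would point to crystalline lipid or ice instead.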